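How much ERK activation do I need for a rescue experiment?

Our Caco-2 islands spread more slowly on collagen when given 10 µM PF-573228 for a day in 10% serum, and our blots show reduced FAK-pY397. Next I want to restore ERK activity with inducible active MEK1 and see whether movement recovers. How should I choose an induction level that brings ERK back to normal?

First find out whether there is a deficit to rescue. Despite lowering pY397 and slowing Caco-2 migration, PF-573228 can drive phospho-ERK above normal by one hour and to around twice normal after a day. Active MEK1 would then push it further from baseline.

Reports vary, with ERK falling or holding steady in other systems. Blot your own islands at 1 and 24 hours, dividing phospho/total ERK by the same ratio in time-matched vehicle. If it falls, titrate induction back to the vehicle level. If it rises, rethink the rescue.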